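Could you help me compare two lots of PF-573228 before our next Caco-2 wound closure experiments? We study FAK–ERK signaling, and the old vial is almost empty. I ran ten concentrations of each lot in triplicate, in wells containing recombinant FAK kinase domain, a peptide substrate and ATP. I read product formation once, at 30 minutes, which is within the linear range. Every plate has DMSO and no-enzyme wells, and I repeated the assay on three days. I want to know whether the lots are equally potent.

Your single reading is enough, and an ordinary IC50 comparison will answer the question.

Extra time points matter when this drug goes onto living cells. In Caco-2 cells in serum, it can lift phospho-ERK above baseline within an hour and hold it there at 24 hours, even as FAK phosphorylation and migration fall. Whether that reflects feedback or another target, it needs cellular machinery. Your wells contain recombinant FAK and a peptide, with no ERK or signaling network to respond.

1. Calculate fractional activity as (sample − no-enzyme signal) / (DMSO − no-enzyme signal).
2. Fit a four-parameter logistic curve against log concentration for each lot on each day.
3. Take each day's difference in log IC50, and convert the mean and its confidence interval to a potency ratio.
4. Accept the new lot if that interval lies within your usual tolerance.

When you return to wound assays, check ERK early and late in your own cultures, since its direction varies between systems. The lot comparison needs no such blots.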